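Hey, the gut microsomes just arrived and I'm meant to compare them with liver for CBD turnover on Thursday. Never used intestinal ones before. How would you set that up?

Run them side by side as CBD depletion assays, much as you would liver alone, but include UDPGA as well as NADPH, because glucuronidation can contribute in both tissues.

1. Check the gut datasheet for CYP3A and UGT activity. Preparations from eluted enterocytes are generally more active than mucosal scrapings. Thaw on ice just before use.
2. Start at 0.1 mg/mL protein for liver and 0.25 mg/mL for gut, in 100 mM phosphate, pH 7.4, with 5 mM magnesium chloride. Hold on ice for 15 minutes with alamethicin at 50 µg/mg protein.
3. Add 1 µM CBD, keeping acetonitrile at or below 0.5%. Use glass or low-binding tubes, since CBD sticks to plastic.
4. Warm for three minutes at 37 °C, then start duplicates of each tissue with 1 mM NADPH, 2 mM UDPGA, both or neither. Include a microsome-free blank. Run midazolam and raloxifene separately as CYP3A and UGT controls.
5. Quench at 0, 2, 5, 10, 20 and 30 minutes into three volumes of cold acetonitrile with internal standard, then spin and analyse. Avoid a strong acid quench, which can cyclise CBD.

Correct each tissue against its own no-cofactor tubes, since non-metabolic loss can differ between preparations even in glass, and check time zero against the amount added. Compare clearance per mg protein from the initial slopes, ideally corrected for microsomal binding, which is substantial for CBD. Expect liver to be faster. If you can, pilot on Wednesday, halving the liver protein if CBD vanishes within five minutes and doubling the gut protein if cofactor-dependent loss stays under 20%. If background loss rivals turnover, compare formation of metabolites such as 7-hydroxy-CBD instead.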